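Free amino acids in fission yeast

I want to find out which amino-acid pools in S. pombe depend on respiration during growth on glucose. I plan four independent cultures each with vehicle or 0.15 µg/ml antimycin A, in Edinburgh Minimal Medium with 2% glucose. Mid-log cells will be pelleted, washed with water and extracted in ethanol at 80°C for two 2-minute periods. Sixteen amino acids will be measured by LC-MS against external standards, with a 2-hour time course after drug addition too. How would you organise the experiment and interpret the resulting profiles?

Let's imagine we finish with tight replicates and clean standards, yet name the wrong amino acids. What could those checks miss?

First, we could lose the biology during harvest. Pelleted cells run short of oxygen and washing removes their glucose, so vehicle cells might drift towards the treated state. To erase the contrast, though, much of each pool would have to turn over or leak within minutes. Amino-acid pools are large, partly vacuolar, and well retained by intact yeast in a brief water wash. We might blur fast pools such as glutamate and aspartate, but are unlikely to lose the main pattern.

Second, external standards cannot see ion suppression or extraction losses. These would have to differ substantially between treatments, which is unlikely with matched biomass from the same unsupplemented medium. Spiking an extract from each arm checks suppression cheaply.

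So we can go ahead. We use a prototroph, split each of four cultures between drug and vehicle, and sample both at roughly 0, 15, 30, 60 and 120 minutes. We harvest quickly at similar densities, record growth, and normalise to biomass or total cell volume. We should expect decreases chiefly among amino acids derived from 2-oxoglutarate, namely glutamate, glutamine, arginine and probably lysine, because blocking complex III restricts mitochondrial NADH reoxidation and the TCA reactions supplying that precursor. Other pools may hold or rise as protein synthesis slows. We read early decreases as the best evidence of respiration-dependent supply and later changes as including adaptation, remembering that we have measured pools rather than fluxes.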